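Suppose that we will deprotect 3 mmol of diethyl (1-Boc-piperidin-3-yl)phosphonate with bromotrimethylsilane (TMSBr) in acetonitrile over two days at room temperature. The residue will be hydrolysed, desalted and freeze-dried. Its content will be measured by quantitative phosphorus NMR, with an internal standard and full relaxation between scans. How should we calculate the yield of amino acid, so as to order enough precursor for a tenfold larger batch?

Retained water often inflates the yields of such solids, but an internal-standard assay does not count it. Less obvious is that the product spends a long time among its own cleavage fragments, and is then measured through an atom that its derivatives would also contain. Side reactions during preparation create relatives that are tallied as the real thing. RNA sequencing libraries show this when primer-derived byproducts, possibly made by the enzyme copying the primer, are collected alongside true tags.

The fragment here is ethyl bromide, and the relative is the N-ethyl piperidine, whose phosphorus signal may coincide with the target's. The integral would then overstate the yield, and we would order too little.

Because the freed amine can be ethylated without heat or added base, base the order on a trial containing both 3-mercaptopropyl silica and triethylamine. For 0.3 mmol, begin with 1 g of silica at 1.2 mmol/g, 1.8 mmol of base and 1.5 mmol of TMSBr. Wash the filtered silica with aqueous methanol to recover product. Divide moles of product by moles of precursor only once LC-MS and proton NMR of the desalted material exclude N-ethylation.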